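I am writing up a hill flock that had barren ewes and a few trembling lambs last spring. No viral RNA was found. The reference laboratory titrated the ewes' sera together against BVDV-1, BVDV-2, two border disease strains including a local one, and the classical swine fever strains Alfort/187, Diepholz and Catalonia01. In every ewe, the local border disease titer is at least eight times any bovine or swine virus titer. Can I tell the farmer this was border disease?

Most people would first pick the virus with the highest titer and check for a fourfold lead, and with your data that is the right approach.

That reading becomes unsafe when classical swine fever virus (CSFV) is represented only by genotype 1. Ewes infected with a CSFV-related ovine pestivirus can respond so poorly to that genotype that their cross-reaction with border disease virus (BDV) wins. Their much stronger response to genotype 2 goes unseen unless somebody tests it.

Your list includes Diepholz and Catalonia01, which are both genotype 2. That response had its chance to appear, and BDV still came first. You can finish the report normally.

1. Confirm on the laboratory sheet that the controls were acceptable and that the titers are endpoints.
2. For each ewe, write down one value each for BDV, BVDV-1, BVDV-2 and CSFV. Where a species has several strains, use its highest titer rather than an average.
3. Divide the BDV value by the largest of the other three. The conventional threshold is four, and your ratios are all eight or more.
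4. Check that the animals agree, which yours do.
5. Report probable BDV infection and list the strains tested, noting that BDV outranked both CSFV genotypes.

The word "probable" belongs there because serology identifies the closest virus among those tested. It also cannot date the infection, although last spring's trembling lambs fit the diagnosis. If abortions or weak lambs occur again, submit tissues for PCR and sequencing to identify the virus directly.

Nothing in these results calls for another round of neutralization tests or for holding the report while you obtain the ovine virus. Tell the farmer that border disease is the likely explanation, and proceed with the usual flock advice, including a search for persistently infected animals among any untested stock.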